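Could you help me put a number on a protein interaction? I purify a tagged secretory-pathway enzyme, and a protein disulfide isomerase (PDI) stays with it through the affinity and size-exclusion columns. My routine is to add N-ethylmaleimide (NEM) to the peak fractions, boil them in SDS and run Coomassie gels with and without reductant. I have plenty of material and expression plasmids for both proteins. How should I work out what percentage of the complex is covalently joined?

Your routine gives a minimum, which could be several times too low. PDI links to a partner through the first cysteine of an active site, and the second, resolving cysteine can break that link. If buried, it can apparently escape NEM and attack as the protein unfolds. Burial is an inference without direct structural proof, so test that cysteine's role as follows.

1. Measure association on a reducing gel of the size-exclusion peak. Divide each band's intensity by its molecular mass to estimate the molar ratio, which does not depend on the bond surviving SDS.
2. Incubate the complex with 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. Load an equal amount of reduced sample. For the enzyme band, the apparent linked fraction is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). Suspect bond loss if this is far below the associated fraction.
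3. Make the key control by changing the resolving cysteine to alanine. Purify this complex and process it beside the wild type. A large rise in linkage implicates that residue. If the enzyme now folds poorly, co-express another isomerase that does not co-purify.
4. Test each active site separately, and accept only a complex that migrates like the wild type, because the wrong mutation can trap a non-native species.
5. Mutate the enzyme's suspected linking cysteine. If the enzyme stays stable but loses PDI, association probably depends on the disulfide.
6. Report the wild-type lower bound, molar ratio and mutant value together. The mutant may stabilize a transient bond, so it cannot give exact wild-type occupancy.

Do not substitute an NEM titration for these controls. An inaccessible cysteine can give the same low answer at every dose and incubation time.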